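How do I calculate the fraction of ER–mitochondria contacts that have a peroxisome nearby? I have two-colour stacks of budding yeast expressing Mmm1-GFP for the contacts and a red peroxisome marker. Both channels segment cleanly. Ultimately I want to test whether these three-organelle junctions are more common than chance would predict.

The standard approach measures distances from every green spot to a peroxisome, but it assumes that each spot is a contact. In approximately one cell in four, Mmm1 tagged at its C terminus also clusters away from mitochondria without its ERMES partners, even with normal growth and counts. Some of your junctions could therefore contain no mitochondrion. Reimage Mdm12-GFP with peroxisomes and a blue matrix marker, or add that marker and verify each Mmm1 spot in single slices, reporting exclusions because your strain's rate is unknown. Use only mitochondria-associated spots in both your fraction and your chance comparison.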